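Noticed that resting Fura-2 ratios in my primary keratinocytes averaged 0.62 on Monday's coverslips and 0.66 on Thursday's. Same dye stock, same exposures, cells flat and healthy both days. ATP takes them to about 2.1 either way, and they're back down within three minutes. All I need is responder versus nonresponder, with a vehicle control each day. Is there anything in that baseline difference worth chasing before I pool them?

No, go ahead and pool them. A shift from 0.62 to 0.66 is ordinary daily variation, the sort you get from small differences in loading, background or room temperature. It is also only about 3% of your ATP response, and the matching peaks and prompt recovery say the cells and dye behaved the same way on both days.

For the responder calls, I'd do the following:

1. Subtract each cell's own baseline, averaged over the 30 to 60 seconds before addition, so the offset drops out.
2. Use one cutoff for both days. A rise of 0.2 ratio units within a minute of addition is a reasonable starting point, provided it clears your baseline noise and the usual vehicle blips. Fix it before comparing groups.
3. Score the vehicle controls by the same rule, which gives you each day's false positive rate.
4. Report the percentage of responders per coverslip, keeping the day and cell preparation in your spreadsheet. Independent preparations are your biological replicates.

If ATP is your positive control for another stimulus, apply it last and count only the cells that respond to it. If ATP is itself the test, count every cell that was healthy and well loaded at baseline.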